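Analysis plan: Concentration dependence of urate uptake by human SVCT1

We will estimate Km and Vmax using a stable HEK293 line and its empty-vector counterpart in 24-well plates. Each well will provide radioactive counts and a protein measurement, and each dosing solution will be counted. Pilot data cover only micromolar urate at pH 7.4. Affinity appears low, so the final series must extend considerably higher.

Neutral buffer will not readily dissolve enough urate, so the series is planned for pH 10. We expect five-minute uptake to be approximately equal to that at pH 7.4. No allowance will be made for dianion formation or alkaline stress, because such allowances can understate SVCT1 activity by more than half.

As modest pH effects have not been excluded, validation comes first. We will assay 10 µM tracer at both pH values in sodium-matched Krebs–Ringer buffer, with 20 mM CAPS at pH 10. Clearance will be cellular counts/mg/min divided by medium counts/µL, less the corresponding empty-vector value.

Proceeding requires intact cells, linear uptake and a clearance ratio near one, judged with its confidence interval. Failing that, we will report neutral clearances alone.

The main series will reach 1.5 mM. Rates, calculated as clearance times concentration, will be fitted to v = Vmax × S/(Km + S). Estimates will be designated pH 10 values, and a Km near the upper limit will be flagged as imprecise. Inhibition experiments will remain at pH 7.4.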